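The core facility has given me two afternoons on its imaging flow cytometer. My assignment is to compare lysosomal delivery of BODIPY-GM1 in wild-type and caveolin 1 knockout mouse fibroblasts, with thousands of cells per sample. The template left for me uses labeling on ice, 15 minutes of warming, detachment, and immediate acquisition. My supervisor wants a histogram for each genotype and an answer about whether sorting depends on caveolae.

Thousands of cells will give me a precise answer, but after 15 minutes it will probably be that the genotypes match. Caveolae bud slowly, and other entry routes likely dominate that window. The sorting defect takes sustained lipid excess to appear, whichever instrument takes the pictures. Simply waiting longer after the cold pulse would supply no further lipid.

I will therefore incubate attached cells in 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, wash, and give them 1 hour without probe, adding 20 nM LysoTracker Deep Red toward the end. I will then detach them and acquire them live. For each focused single cell, I will record total BODIPY and the background-corrected share inside the LysoTracker mask. Both should be higher in knockouts. Ice-only and 15-minute samples become controls that ought to overlap.

Rounding crowds organelles together, so I will estimate chance overlap with an offset channel. Since not every lab sees this effect, I will check several clones and confirm the pattern in attached cells before reporting it as a response to lipid loading.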